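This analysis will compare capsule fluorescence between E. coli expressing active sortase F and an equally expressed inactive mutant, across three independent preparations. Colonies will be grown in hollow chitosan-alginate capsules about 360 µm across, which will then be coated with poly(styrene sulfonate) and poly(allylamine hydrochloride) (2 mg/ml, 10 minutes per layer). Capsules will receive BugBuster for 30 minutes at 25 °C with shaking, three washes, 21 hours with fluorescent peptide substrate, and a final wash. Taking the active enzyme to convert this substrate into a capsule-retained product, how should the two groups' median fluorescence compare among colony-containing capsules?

Your comparison needs the wall to admit detergent and substrate while keeping enough enzyme inside, so I would start with whether the coating could prevent lysis. Poly(styrene sulfonate) and poly(allylamine) layers do tighten the wall, but a few layers generally restrict macromolecules far more than small solutes. Detergent can cross as monomers even if micelles are excluded. Small molecules diffuse across a 180 µm radius in roughly a minute or two, so the coating would have to slow entry more than tenfold before your 30 minutes became limiting. Even then, partial lysis of a colony should release plenty of enzyme for a 21-hour reaction. It would have to fail almost completely to erase the difference, which seems unlikely.

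The opposite risk is that sortase, a fairly small protein, escapes during lysis and washing. Some may, but the coating works against this, as can association with the charged matrix and cell debris. Sortases are slow, yet the high local expression and long incubation leave room for losses. Your washes also remove escaped enzyme before substrate arrives, and the product stays in the capsule.

Fluorescent peptide could also stick to the polyelectrolytes or debris, and one final wash may leave some behind. That background should be similar with the equally expressed mutant, so it would reduce the fold difference. It would hide the difference only if it swamped 21 hours of product accumulation, which nothing here suggests. Any empty capsules in your preparations will show how much the wall contributes.

I expect the colony-containing capsules with active sortase F to have clearly higher median fluorescence than the mutant capsules in all three preparations. The mutant should show a nonzero background, and the active group will probably have a broader spread because colony size and lysis vary. The exact ratio depends on turnover and background binding, but the comparison should work as planned.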